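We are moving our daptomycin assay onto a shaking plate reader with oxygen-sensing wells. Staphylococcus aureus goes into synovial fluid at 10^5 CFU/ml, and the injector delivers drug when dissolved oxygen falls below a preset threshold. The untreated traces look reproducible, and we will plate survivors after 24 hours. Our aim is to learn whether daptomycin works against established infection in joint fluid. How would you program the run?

Schedule injection by aggregate size, which an oxygen threshold cannot tell you. Shaken cultures typically contain 5–30 µm aggregates near 6 hours and visible clumps near 9. Experience elsewhere is mixed, so check your isolate and fluid lot in the reader itself, removing wells' contents for SYTO 9 confocal imaging from the first hour onward. Then program two injections into separate wells, one when most cells occupy 5–30 µm aggregates with nothing visible, and one after clumps appear. Both occur in infected joints, and daptomycin may perform differently against each, so compare them before concluding.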